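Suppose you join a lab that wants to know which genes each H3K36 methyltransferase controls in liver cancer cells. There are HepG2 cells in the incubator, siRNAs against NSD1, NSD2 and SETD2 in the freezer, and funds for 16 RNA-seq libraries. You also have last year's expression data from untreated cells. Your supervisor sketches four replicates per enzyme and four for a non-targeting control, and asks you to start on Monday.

Before you transfect anything, ask whether there is anything to knock down. HepG2 has almost no NSD1 mRNA, about 1% or less of the level of TBP, itself a modestly expressed gene. That arm will probably give you noise and off-target changes, which you would then label NSD1 targets. Yes, NSD1 is widespread, and phenotypes have been published in this very line. That discrepancy is unresolved, so your own cells must settle what you do.

Open last year's data and, ideally, an independent dataset. Divide each enzyme's value by the protein-coding total, multiply by a million, and compare with TBP. Distrust anything below about one part per million. Then run RT-qPCR and a western on your stock beside a line known to express the enzyme, including a reaction without reverse transcriptase.

If NSD1 gives a correctly sized band that disappears on knockdown, keep it. If it is undetectable and the other two pass, run four replicates each of control, NSD2, SETD2 and their double knockdown, with total siRNA held constant.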